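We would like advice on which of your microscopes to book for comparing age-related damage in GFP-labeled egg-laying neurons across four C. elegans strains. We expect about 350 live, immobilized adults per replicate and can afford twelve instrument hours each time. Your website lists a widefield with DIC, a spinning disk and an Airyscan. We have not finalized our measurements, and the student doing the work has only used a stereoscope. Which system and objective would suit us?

I'd book the widefield with DIC and use a 40x objective, ideally oil at about NA 1.3. The HSNs and VC neurons are sparse enough that beading, breaks and axon shape usually show well without a confocal, and it is the easiest system to learn. DIC also lets you check anatomy, spot internal hatching and see whether a missing cell is merely dim.

Your main constraint is time. Twelve hours gives about two minutes per worm, including slide changes and focusing. Have a second person mount 15 to 20 worms at a time on 2 to 3% agarose pads in about 10 mM levamisole, just before imaging. Find them at 10x, then take a short stack around the vulva at roughly 1 µm steps, using the HSN nearest the coverslip. Keep exposure fixed, code the slides and alternate strains.

Choose the spinning disk at 40x or 60x if haze from the aging gut hides fine processes, or if you need both HSNs or 3D measurements. The Airyscan is too slow for 350 animals, so save it for a few detailed examples.

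First, book a two-hour training pilot with young controls and your oldest, most affected worms. Try both faster systems, settle on two or three measurements and time the student. Alongside beading and breaks, consider extra turns or hooks in the HSN axon between cell body and vulva. These can track dysfunction in young adult APOE4 worms, while cell body size and brightness can mislead, so check each measurement against egg laying in your strains. If the student needs over two minutes per worm, reduce the number of ages before cutting replicates.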